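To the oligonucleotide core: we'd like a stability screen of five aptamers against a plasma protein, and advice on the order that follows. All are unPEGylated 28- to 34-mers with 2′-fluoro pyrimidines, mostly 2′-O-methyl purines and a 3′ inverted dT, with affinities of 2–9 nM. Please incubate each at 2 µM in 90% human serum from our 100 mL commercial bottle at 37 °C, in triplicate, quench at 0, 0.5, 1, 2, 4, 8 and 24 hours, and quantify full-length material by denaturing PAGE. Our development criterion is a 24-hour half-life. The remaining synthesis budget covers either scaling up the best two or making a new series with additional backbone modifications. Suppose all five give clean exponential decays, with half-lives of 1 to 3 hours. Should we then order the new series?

Half-lives of 1 to 3 hours would be surprisingly short for this chemistry. The 2′-fluoro pyrimidines resist RNase A-type cleavage, the 2′-O-methyl groups protect most purines, and the inverted dT blocks the main serum exonuclease route. We would typically expect many hours to days. The remaining purines or free 5′ ends could be real weak points, but five sequences failing so similarly should make us examine what they share in the assay.

Could the concentration be wrong? Much more aptamer could saturate nucleases and flatter stability, while much less could be lost to surfaces. At 2 µM, surface loss should be small, and saturation would err in the opposite direction. Poor recovery from serum proteins would more likely give an immediate loss or a plateau than a steady exponential. Our time points also cover these half-lives well, so the decay itself is probably real.

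That leaves the serum. Using 90% is sensible, but its history can push the result either way. Heating or long storage can weaken native nucleases, whereas microbial contamination or poor handling can introduce other activities, and some microbial nucleases cut 2′-fluoro RNA readily. Weakened serum cannot explain fast decay, but unusually aggressive serum could, and triplicates from one bottle would reproduce it perfectly. We have no direct evidence that our bottle is bad, yet nothing in the screen distinguishes that risk from fragile aptamers, and the order would consume our remaining budget.

So we should not order the new series yet. We first repeat the time course with existing material in freshly prepared human serum beside the bottle, including a known stable oligonucleotide of similar chemistry in both. We redesign only if the candidates still miss 24 hours in fresh serum while that control survives. The cause is uncertain, but I am confident this comparison should precede the spending.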